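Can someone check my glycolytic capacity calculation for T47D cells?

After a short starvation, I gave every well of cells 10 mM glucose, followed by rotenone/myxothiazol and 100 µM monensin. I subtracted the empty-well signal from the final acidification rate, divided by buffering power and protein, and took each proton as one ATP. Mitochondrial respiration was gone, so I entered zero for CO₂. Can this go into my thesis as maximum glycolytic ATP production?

Your arithmetic is fine, but your plate cannot show whether all those protons came from glycolysis. Cells given that cocktail with no sugar can still yield perhaps 15 to 20% of the glucose figure after every correction you describe. Nobody has pinned down why, and T47D may differ, so find your own value.

Run glucose again beside two extra groups, one fed only glutamine and one only pyruvate. Starve, inject and read them all alike. Don't substitute pre-injection readings, as the signal may emerge only with the drugs. Apply your calculation using each medium's own buffering power.

Your thesis table should list G (glucose), B (each sugar-free "apparent capacity") and B/G. Add G − B, worked out separately for each independent experiment, to show how far G might be overstated. It isn't a validated correction. Give any total capacity or flexibility index in both versions too.

To decide between them, assay lactate over the same interval in the glucose and glutamine groups. If lactate matches proton output with glucose, favor G. A shortfall near B favors subtraction.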